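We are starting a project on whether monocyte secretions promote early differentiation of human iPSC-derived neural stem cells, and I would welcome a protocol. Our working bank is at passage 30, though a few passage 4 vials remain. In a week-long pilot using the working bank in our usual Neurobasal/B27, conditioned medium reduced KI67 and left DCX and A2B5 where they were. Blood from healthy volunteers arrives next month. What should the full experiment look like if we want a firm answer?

Thaw a passage 4 vial and make KnockOut DMEM/F-12 with 2% B27 your main assay medium. Those two choices matter most, because scaling up the pilot could simply reproduce a false negative. Neurobasal/B27 can leave lineage markers unmoved by conditioned medium that would raise them in another base. Around passage 30, you may also lose the A2B5 increase entirely and about a third of the DCX increase. KI67 can fall in either case, so it offers no reassurance.

1. Expand the cells only enough to finish below passage 10. Do not rely on NESTIN, SOX1, SOX2 or sphere formation to qualify older stocks.

2. Culture monocytes at one million per millilitre for 48 hours in serum-free StemPro neural medium, and confirm their viability. Avoid conditioning in Neurobasal/B27, which reduces their survival, or in RPMI with 10% serum, which itself suppresses neural stem cell differentiation.

3. Set up recipient cells in both the KnockOut medium and Neurobasal/B27, with separate wells for a known differentiation inducer in each.

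4. Divide each conditioned batch between the bases at 5%, 12.5% and 25%. Match every dose with medium incubated identically without monocytes.

5. Stain for KI67, DCX and A2B5 after eight days, and repeat in independent experiments. Judge each base by its replicate scatter and its inducer response.

6. Model each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment), adding donor effects. Look at the interactions, since bases with similar averages can respond differently.

A rise confined to the KnockOut medium would point to masking by Neurobasal/B27, though it would not demonstrate mature neurons or glia. A null is believable if it holds in young cells in both bases while the inducer works. These settings come from limited evidence in a single embryonic line, and the mechanism is unknown, so keep both bases until you know how your iPSC line behaves.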